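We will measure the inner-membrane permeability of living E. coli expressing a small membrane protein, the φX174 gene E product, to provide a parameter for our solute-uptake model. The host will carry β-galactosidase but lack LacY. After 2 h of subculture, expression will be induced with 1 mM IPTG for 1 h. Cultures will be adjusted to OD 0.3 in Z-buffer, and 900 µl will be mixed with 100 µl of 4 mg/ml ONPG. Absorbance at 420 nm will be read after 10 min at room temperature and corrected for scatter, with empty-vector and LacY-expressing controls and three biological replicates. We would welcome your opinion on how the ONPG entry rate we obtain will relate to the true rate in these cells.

If I imagine this number proving wrong despite good controls, I arrive at the assumption that all the β-galactosidase is inside intact cells. Gene E encodes the φX174 lysis protein. It inhibits MraY, blocking peptidoglycan synthesis, so growing cells rupture, typically within tens of minutes of induction. An hour at 1 mM IPTG makes substantial lysis very likely.

Released enzyme, or enzyme in ruptured envelopes, meets ONPG without a membrane barrier. The empty-vector and LacY controls would behave perfectly because neither lyses, and neither adjusting OD nor correcting scatter removes that activity.

How much lysis would matter? Intact LacY-negative cells hydrolyse ONPG at roughly a few percent or less of the fully accessible rate, so lysing a few percent could double the signal. I expect far more. Washing would remove free enzyme, but would leave ghosts and cells that burst during the assay.

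I therefore expect your rate to greatly overestimate entry into living cells, whose permeability may be unchanged, and I would not put it in the model. Follow OD and viable counts after induction, and compare activity in cell-free supernatant with whole and fully permeabilised culture. A usable parameter needs measurements before lysis begins, ideally single-cell uptake with membrane integrity verified.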